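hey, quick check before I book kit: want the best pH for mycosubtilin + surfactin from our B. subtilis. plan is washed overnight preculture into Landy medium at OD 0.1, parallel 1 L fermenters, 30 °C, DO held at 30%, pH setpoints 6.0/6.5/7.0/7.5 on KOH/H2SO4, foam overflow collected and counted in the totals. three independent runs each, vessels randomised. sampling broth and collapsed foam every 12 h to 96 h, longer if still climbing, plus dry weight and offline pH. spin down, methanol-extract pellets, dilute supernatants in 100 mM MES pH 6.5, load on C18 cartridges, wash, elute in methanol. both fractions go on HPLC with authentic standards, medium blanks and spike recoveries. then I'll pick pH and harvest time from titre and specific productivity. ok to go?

The main difficulty in comparing these lipopeptides across pH is that pH can alter where they end up as well as how much is made. A false optimum would arise if recovery differed between setpoints.

Both compounds concentrate strongly in foam, so broth measurements alone could penalise the most productive vessel. Here the overflow is collected, sampled and included in the totals. Foam also carries cells away, which could inflate specific productivity, but sampling both streams with dry weights allows that biomass to be counted. Some film will remain on walls and tubing, although it is unlikely to rival the collected material.

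Centrifugation creates the next split. Surfactin becomes less soluble as its carboxyl groups are protonated, and mycosubtilin can aggregate or associate with cells. Discarding pellets would therefore bias the comparison, especially at pH 6.0, but methanol extraction recovers that fraction. The supernatants could behave differently on C18 if loaded at their culture pH. Dilution into 100 mM MES brings them to similar conditions, and both compounds have lipid tails that favour retention at pH 6.5. Spike recoveries should expose breakthrough, washing losses or incomplete elution, while standards and medium blanks support peak assignment.

Chemical loss is another possibility, since surfactin's lactone can open in alkali. However, pH 7.5 at 30 °C is mild, and exposure near the KOH inlet should be brief in a stirred vessel. Substantial late degradation would appear in the time course and properly count against that harvest time. Slower growth at one setpoint is also covered, because sampling continues while titres rise. Washing the preculture limits product carryover, oxygen control removes a major influence on the balance between the two products, and offline pH readings catch probe drift.

The remaining risk of a recovery artefact choosing the wrong pH appears low, since every major product fraction is measured. With good confidence, the equipment can be booked and the experiment run as planned.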